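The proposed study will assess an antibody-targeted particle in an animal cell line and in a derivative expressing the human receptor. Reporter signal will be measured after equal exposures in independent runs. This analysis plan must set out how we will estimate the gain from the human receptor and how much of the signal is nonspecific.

Parental animal cells may carry their own version of a targeted receptor. In hamster J cells, an EGFR-targeted herpes simplex virus replicates at a low, cetuximab-blockable level, probably through hamster EGFR. We will check our system for similar behavior before calling parental signal nonspecific.

Each line will be tested untreated, with free targeting antibody, and with equal isotype antibody. Parental cells will also be stained for the receptor.

Parental signal reduced only by the blocker will be classed as specific, probably through the host receptor. Reduction by both antibodies will be flagged as a possible nonspecific antibody effect. Unchanged signal will be accepted as background provided the blocker works in engineered cells.

Blocked values will serve as numerical backgrounds only when inhibition is specific, plateaus with dose, and approaches the signal of an irrelevant-antibody particle. Our first estimate will then be unblocked minus blocked signal within each line, interpreted as delivery only if the reporter is proportional to delivery.

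The gain from the human receptor will be reported as untreated engineered signal divided by untreated parental signal.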